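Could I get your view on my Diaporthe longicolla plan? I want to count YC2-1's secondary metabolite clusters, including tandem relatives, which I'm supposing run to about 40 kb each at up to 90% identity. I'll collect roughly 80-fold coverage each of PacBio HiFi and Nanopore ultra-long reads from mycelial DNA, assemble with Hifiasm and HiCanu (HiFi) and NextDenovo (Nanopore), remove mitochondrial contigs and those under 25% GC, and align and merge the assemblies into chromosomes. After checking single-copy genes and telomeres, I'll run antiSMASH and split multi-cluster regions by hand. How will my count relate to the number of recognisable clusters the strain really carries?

A stretch of DNA carrying three tandem clusters spans about 120 kb in the living mycelium. During extraction and library preparation it is broken, but its sequence stays the same, whether or not the clusters were expressed. It reaches the HiFi instrument as pieces of roughly 15–20 kb, while some molecules reach the nanopores with much or all of the array intact.

Could those pieces be assigned to the wrong copy, collapsing or duplicating a cluster? At 90% identity, a 15 kb piece differs from its relative at about 1,500 positions, compared with roughly 15 sequencing errors. Confusion would require nearly identical stretches longer than the reads. Ultra-long reads also bridge the junctions independently, so a duplication introduced during merging would show as unsupported joins and roughly halved depth.

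The molecule must then survive the GC filter. Fungal biosynthetic genes are typically near 50% GC and, at this coverage, should lie on megabase-scale contigs. Even AT-rich neighbours would not pull such a contig below 25%, so the discarded material should be mostly mitochondrial DNA and degenerate repeats.

Finally, antiSMASH may group adjacent clusters into one region. Manual splitting addresses this, and tandem relatives are distinguishable by their repeated core genes, although an occasional hybrid cluster will be a judgement call.

The count should therefore equal, or come very close to, the number of recognisable clusters that YC2-1 carries, with tandem relatives resolved separately. Any small discrepancy is more likely to come from boundary decisions than from assembly.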